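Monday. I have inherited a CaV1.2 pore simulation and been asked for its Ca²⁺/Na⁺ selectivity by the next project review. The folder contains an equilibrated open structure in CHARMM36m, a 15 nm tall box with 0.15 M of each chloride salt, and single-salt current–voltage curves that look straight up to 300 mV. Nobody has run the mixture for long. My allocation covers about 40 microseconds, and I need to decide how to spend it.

The natural first move is to run at 300 mV, collect plenty of crossings and divide. Those straight curves make it look safe. But single salts cannot tell me whether calcium still blocks sodium, and that block is the source of the selectivity. A simulated preference of tens to one near 100 mV can be almost gone at 200 mV. I could spend everything measuring a ratio more than ten times too low.

So I will fix the voltage first and let the counts follow.

1. I will confirm that ions and charged side chains are both scaled, overlapping NBFIX corrections are removed, and the calcium radius gives a Ca–water oxygen distance of 0.242 nm. I will start with f = 0.87, check it against experimental conductance near 100 mV, and validate against a cation that was not fitted.
2. The effective voltage is V = fELz. For 100 mV, I need E = 0.100/(0.87 × 15), or about 0.0077 V/nm.
3. Most of my allocation goes into mixture replicates at that field. I expect roughly four calcium crossings per microsecond and very few sodium crossings. Any faster run gets its own row in the table.
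4. At each voltage, I will compare filter occupancy and sodium conductance with and without calcium. Conductance is Nq/(tV), for N crossings in time t, with the unscaled charge q. A working block should suppress sodium by hundreds of times.
5. I will put an exact binomial interval on the calcium share of crossings, p, and convert its limits using p/(1 − p). If no sodium crosses, I will report a lower bound.
6. If time permits, I will cross-check the barriers with free-energy calculations that include the incoming third ion. These will not predict the driven ratio.

The evidence for the threshold is narrow, so a short 200 mV run is worth having as my own check. I will claim nothing from it about real channels.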